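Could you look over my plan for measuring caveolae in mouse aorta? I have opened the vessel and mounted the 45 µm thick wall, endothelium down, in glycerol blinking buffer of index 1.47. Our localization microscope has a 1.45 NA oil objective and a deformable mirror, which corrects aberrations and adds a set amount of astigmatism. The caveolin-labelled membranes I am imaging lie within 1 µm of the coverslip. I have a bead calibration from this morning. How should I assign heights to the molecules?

A hasty analysis would treat this as deep imaging and raise the astigmatism, invalidating a good calibration. Stronger astigmatism is needed tens of micrometres into mismatched tissue, where higher-order spherical aberration survives correction and makes spots rounder. Your membranes are within 1 µm of the glass, so the light crosses almost none of the wall.

Keep your usual setting. Fit each spot's widths, read z from this morning's curve of wx − wy, and apply the normal drift and focal-shift corrections. Confirm that small stage steps give the expected z shifts.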